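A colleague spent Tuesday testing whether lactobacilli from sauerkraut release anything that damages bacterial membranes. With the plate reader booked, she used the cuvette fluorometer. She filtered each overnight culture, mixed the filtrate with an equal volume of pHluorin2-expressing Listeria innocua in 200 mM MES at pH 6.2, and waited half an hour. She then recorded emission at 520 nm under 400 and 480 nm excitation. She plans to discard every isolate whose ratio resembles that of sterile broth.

She should repeat the measurements with filtrates brought to pH 6.2 with NaOH, adding a reading at 440 nm excitation, before discarding anything. Lactobacilli can leave broth near pH 4 with around 100 mM lactate. Even after equal mixing with her strong buffer, such a liquid can dim pHluorin2 and erase both excitation peaks. This happens in the sample, so a cuvette offers no protection. The resulting ratio can make damaged cells look healthy or an inactive filtrate look potent.

For each cuvette, including the apparently inactive ones, she should require F440 < (F400 + F480)/2, where F is emission at the stated excitation wavelength. Cells permeabilized at pH 6.2 keep both peaks and the trough between them, so real hits pass. A failure calls for a pH check and a repeat. Only passing ratios should be compared with broth and nisin-permeabilized controls.

How often the peaks disappear is not established. Her fluorometer can show whether her samples are affected if she scans excitation with one filtrate before and after neutralization.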